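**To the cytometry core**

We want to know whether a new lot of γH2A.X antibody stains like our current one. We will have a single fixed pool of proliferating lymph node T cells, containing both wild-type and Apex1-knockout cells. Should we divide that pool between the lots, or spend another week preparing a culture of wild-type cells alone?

**Reply**

Your sample includes a mutation that can affect how the signal arises, which confounds comparisons between biological groups. Microbial colonisation, similarly, may brighten a pump-assay dye in gut organoids by speeding its activation.

Apex1 deletion can reduce the strong γH2A.X of dividing T cells while abasic sites and apoptosis rise, probably through less cutting and cycling. Findings are mixed, so a genotype comparison would require checking this and measuring lesions independently.

Your question concerns only antibodies. Whatever the deletion did is already fixed and will be the same in both tubes, and the wild-type cells provide bright positives.

Divide the pool. Stain equal cell numbers in triplicate at the same antibody concentration, acquire with identical settings, and compare median intensities and positive fractions.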